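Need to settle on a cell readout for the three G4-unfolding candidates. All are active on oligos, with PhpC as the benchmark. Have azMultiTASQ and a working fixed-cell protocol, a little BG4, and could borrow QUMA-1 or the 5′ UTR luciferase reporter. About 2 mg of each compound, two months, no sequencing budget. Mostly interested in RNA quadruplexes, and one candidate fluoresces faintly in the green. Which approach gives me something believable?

I'd screen with azMultiTASQ, since it already works for you, and borrow the luciferase reporter for confirmation. Foci also reflect probe access and RNA clustering, so counts alone won't establish unfolding.

1. In weeks 1 and 2, make 10 mM aliquots (about 400 µL in total at 500 g/mol) and check viability from 1 to 100 µM. Use a far-red click dye and image the green candidate alone.

2. In weeks 3 to 5, count cytoplasmic foci at three nontoxic doses, at about 6 and 24 hours, in three blinded repeats. Include RNase and no-probe controls. Establish which way PhpC moves the signal first, since it can raise counts in pre-extracted cells. Run vehicle, PhpC and each candidate with and without a stabiliser such as carboxyPDS, added an hour later. Look for a smaller stabiliser-induced rise over each compound's own baseline than over vehicle, in both fold change and added foci. Using 96-well plates will conserve compound.

3. In weeks 6 to 8, compare the reporter with its G4-disrupted mutant, normalising to a second luciferase and reporter mRNA. An unfolder should selectively raise translation of the G4 version. Request both plasmids now.

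Dose-dependent blunting of the stabiliser's effect plus that selective increase would be believable. If they disagree, click biotin onto azMultiTASQ for G4RP-RT-qPCR on NRAS and VEGFA, which needs no sequencing.

Save the BG4 for your best hit. QUMA-1 is better if you need live kinetics, but dye displacement can look like unfolding.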